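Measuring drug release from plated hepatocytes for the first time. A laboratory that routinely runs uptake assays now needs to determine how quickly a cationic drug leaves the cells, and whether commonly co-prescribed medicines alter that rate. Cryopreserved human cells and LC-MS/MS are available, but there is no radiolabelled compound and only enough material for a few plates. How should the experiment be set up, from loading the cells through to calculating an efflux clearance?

I'd preload the cells and follow drug appearing in fresh buffer, piloting the timing with a few wells.

1. Seed transporter-qualified hepatocytes on collagen in 48-well plates and use them after 4 to 6 hours.
2. Load with about 1 µM drug for 30 minutes at 37 °C.
3. Wash three times ice-cold and lyse time-zero wells.
4. Add warm buffer containing vehicle or co-medication, at clinical unbound and tenfold higher concentrations. Adding it only now keeps loading equal.
5. Sample triplicates at 0.5, 1, 2, 5, 10 and 20 minutes, replacing and correcting for the volume removed. Measure final cell content and protein, as poor recovery suggests metabolism or adsorption.
6. Divide initial release rate per mg protein by starting intracellular concentration (assume roughly 4 µL/mg) for apparent clearance. Lysosomal trapping and binding make this underestimate unbound clearance.

Don't exclude co-medications just because they barely inhibit uptake. Some OCT1 substrates slow efflux well below their uptake Km, though this may matter less in hepatocytes than in overexpressing cells.

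Blocked reuptake can mimic faster efflux, so include an OCT1 inhibitor control, remembering that it can also block exit. Biliary efflux requires sandwich cultures.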